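A young zebrafish embryo lies inside a transparent shell called the chorion. Clear as it is, this shell probably hinders water-dissolved dorsomorphin, an inhibitor that disturbs body patterning. Embryos left inside reportedly respond much less, so experimenters can underrate the pathway that the drug blocks.

Nematode larvae have a cuticle that must be partly digested before antibodies can enter. The time needed varies between strains, and nobody knows why. Too little digestion can give blank staining, while too much destroys the animal. Both examples warn that a weak response may reflect the specimen's coat.

Exercise.

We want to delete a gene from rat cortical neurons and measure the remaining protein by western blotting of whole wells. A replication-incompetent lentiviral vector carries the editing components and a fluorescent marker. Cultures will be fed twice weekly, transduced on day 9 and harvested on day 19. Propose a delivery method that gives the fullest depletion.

Solution. The vector is the incoming agent, and the coat is the hyaluronan-rich matrix laid down over nine days, which probably restricts access. Neurons that escape transduction keep making protein, so a good editing construct could be rejected as inefficient. As with the larvae, digestion must be limited, but here it is controlled by concentration and the cells must stay alive.

Include fresh hyaluronidase with the vector. At 10–30 U/mL it brings more neurons into the transduced population without a detectable cost in survival, whereas 300 U/mL kills most cells. For greatest coverage, add warm 90 U/mL stock as one-third of the final volume, followed by vector. Allow at least 48 hours before feeding. Treat control-vector wells identically, and confirm coverage after seven days by counting marked NeuN-positive cells in sister wells.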